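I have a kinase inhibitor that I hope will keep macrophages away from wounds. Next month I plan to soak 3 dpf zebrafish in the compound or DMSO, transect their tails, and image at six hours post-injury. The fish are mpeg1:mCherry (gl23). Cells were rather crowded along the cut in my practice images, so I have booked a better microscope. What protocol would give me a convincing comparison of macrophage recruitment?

Start with a cross to mpx:GFP (i114). A better microscope will separate crowded cells, but it cannot reveal that some of the red ones are neutrophils, as they are in gl23.

With this pair at your timepoint, expect about a seventh of labeled wound cells to show both colors. Suppose a wound held 18 macrophages and 6 red neutrophils. A compound that blocked only neutrophils would lower the red count from 24 to 18, suggesting 25% macrophage inhibition where there was none.

1. Pick offspring that are both red and green for the inhibitor and DMSO groups.
2. Image single-reporter siblings first to fix thresholds and rule out leakage between channels.
3. Take two-color stacks spanning the whole tail, and always score from the tip of the caudal vascular loop to the wound margin.
4. Step through the slices, resolving cells that lie on top of one another. Mark cells as R if red only, G if green only, and D if both signals fill the same cell body. Green pockets inside a red cell leave it in R.
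5. Test your hypothesis on R per larva. Analyze G + D separately as neutrophils.
6. Give D/(R + G + D) for both treatments. Use D/R to see how inflated a single-channel count would have been.
7. Record a brief timelapse to verify that D cells are faster and rounder, and wander less, than R cells.
8. If the inhibitor lowers R, repeat the key condition in a csf1r reporter line, omitting pigment cells.

Do not simply discount your red counts by a constant. The overlap estimate comes from one laboratory, your drug may change it, and it is only around 2% with mpx:mCherry and mpeg1:GFP.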